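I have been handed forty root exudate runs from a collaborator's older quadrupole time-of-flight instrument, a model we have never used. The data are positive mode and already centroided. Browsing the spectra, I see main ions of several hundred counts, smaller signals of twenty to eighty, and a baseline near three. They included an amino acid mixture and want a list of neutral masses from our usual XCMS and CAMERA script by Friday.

I should run centWave with `prefilter = c(0, 0)` from the outset. Our script inherits the default, which demands three scans at 100 or above, so all those smaller signals would vanish. They probably include the adducts and fragments. I would get a respectable table of protonated ions, but CAMERA cannot deduce a mass from one ion alone. Reducing `snthresh` would be useless because that test comes later.

I know this weakness from limited TripleTOF experience, so I need to verify it here. The cutoff is absolute, though, and these counts are low enough for it to bite.

I will list co-eluting companions of the amino acids from the raw spectra, including faint and early ones, and process with the prefilter on and off. Then I will tighten it and `snthresh` only as far as those companions survive. After `groupFWHM`, I will try annotation with and without `groupCorr`, relaxing its cutoff if real pairs split. My score will be the number of correct neutral masses. The runs will take longer, so I will start today.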